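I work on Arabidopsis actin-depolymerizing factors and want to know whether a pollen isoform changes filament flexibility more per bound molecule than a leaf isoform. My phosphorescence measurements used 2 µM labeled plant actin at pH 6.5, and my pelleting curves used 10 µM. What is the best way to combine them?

The usual first move is to put the pelleting Kd and Bmax into the quadratic binding equation. That handles depletion but assumes both constants hold at lower actin, which could be true for only one isoform. A binding difference would then masquerade as a flexibility difference.

Instead, cosediment each isoform at 2 µM actin throughout your titration, using fivefold larger samples otherwise identical to those in the cuvette. Plot the response against bound protein per pelleted protomer. Support for this concern is narrow and comes from muscle proteins, so overlay your predicted curves to test it.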